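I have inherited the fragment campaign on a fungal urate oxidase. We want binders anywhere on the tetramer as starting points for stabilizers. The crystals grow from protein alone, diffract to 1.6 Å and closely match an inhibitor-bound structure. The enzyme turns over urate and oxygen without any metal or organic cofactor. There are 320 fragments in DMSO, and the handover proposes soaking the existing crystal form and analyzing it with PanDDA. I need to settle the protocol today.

PanDDA detects a ligand as a departure from the average density of many crystals, so the unbound protein has to look locally the same from one crystal to the next. That can fail when an enzyme is crystallized without its cofactor. Loops that normally grip the cofactor may stay mobile and flood the analysis with false events, however good the resolution. For such an enzyme, I would co-crystallize with saturating cofactor unless I wanted that pocket.

This oxidase uses no cofactor, though. The protein in our drops is already the complete resting enzyme, and there is nothing to restore. The proposed crystals are the right ones, and I will run the screen in the ordinary way.

1. I will grow more crystals under the existing conditions. Urate and the inhibitor stay out, because they would cover a site I want to sample.
2. I will try a mock soak in 10% DMSO for 24 hours and check that diffraction and density hold up. If they suffer, I will reduce the solvent or the time.
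3. I will collect about 40 solvent-only datasets, along with a few fragment soaks at 100 mM if the solvent limit allows, and run the usual PanDDA pilot.
4. I will make sure the ground-state model includes everything visible, including partly ordered termini, so that I do not mistake unbuilt protein for a ligand.
5. With the soak conditions settled, I will put the remaining library through and examine the event maps for sensible shapes and contacts.
6. I will inspect leftover density beside convincing fragments, since binding can stabilize a real alternative conformation.

My report will flag weak hits that depend mainly on event maps. Whether any binder stabilizes the enzyme or changes its activity will need separate assays. I can set the plates this afternoon.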